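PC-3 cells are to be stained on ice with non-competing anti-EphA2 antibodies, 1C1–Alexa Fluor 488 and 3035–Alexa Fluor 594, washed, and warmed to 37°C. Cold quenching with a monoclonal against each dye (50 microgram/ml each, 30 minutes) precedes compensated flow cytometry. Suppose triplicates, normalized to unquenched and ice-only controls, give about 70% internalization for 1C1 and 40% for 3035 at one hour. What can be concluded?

What I'm really measuring is fluorescence that a quenching antibody can't reach on a cold, intact cell. If nothing were internalized, the warmed cells would quench as far as the ice-only cells and both values would be near zero. Incomplete quenching is already corrected for each dye, so it can't readily explain either figure.

I wonder whether one quencher might also act on the other dye, since both are rhodamine derivatives. Their structures differ considerably, though, and monoclonals should discriminate well. More decisively, both quenchers are present together and reach only the surface. Cross-quenching would just help extinguish signal that is meant to be extinguished, and would do so in the ice-only control too. It couldn't create a protected pool, so I dismiss it.

Next I consider changes in the total signal. These dyes are largely insensitive to endosomal pH, but antibody falling off the surface would inflate the internal fraction. To turn a true 40% into 70%, about 70% of the surface 1C1 would have to disappear, nearly halving its unquenched signal. That is a lot for a bivalent antibody in an hour, and it would be obvious in the unquenched samples. Energy transfer between the dyes would likewise need to change greatly on warming to produce this gap.

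Finally, the antibodies share a receptor, so 1C1-driven EphA2 uptake could carry 3035 along. That affects how far I can generalize, but the uptake is still real.

I conclude that both antibodies are internalized, and 1C1 substantially more so, with about 70% of its cell-associated label inside at one hour against 40% for 3035. Those figures describe co-stained PC-3 cells. I'd use single-antibody samples to quote either antibody's uptake on its own, and a time course to separate faster entry from less recycling.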